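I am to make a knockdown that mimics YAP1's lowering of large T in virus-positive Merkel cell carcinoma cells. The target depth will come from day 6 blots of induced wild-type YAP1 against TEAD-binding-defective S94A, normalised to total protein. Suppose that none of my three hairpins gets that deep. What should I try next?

My target assumes that a protein missing one contact does nothing. Its remaining contacts may give it new behaviour. Disabling one RNA-binding domain of TRBP, for instance, yields larger complexes, possibly because the idle domains stick together.

S94A is likewise no blank. In these cells it can raise large T, for unknown reasons, while wild type lowers it. My ratio would count both movements as repression, and I might discard adequate hairpins.

Before ordering more, I'll remeasure the target with an inducible GFP line in the same vector. I'll take log2(induced/uninduced) for all three lines and subtract GFP's value from each of the others. The hairpins need only match the corrected wild-type figure.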